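Twenty minutes in a crosslinker called MBS, with more added during fixation, lets you stain the actin-organising complex ARP2/3 in leaf cells. With aldehydes alone, detergent can carry it away, probably because it was never fully tied down. Calling a sample fixed doesn't mean that everything in it will withstand the next step.

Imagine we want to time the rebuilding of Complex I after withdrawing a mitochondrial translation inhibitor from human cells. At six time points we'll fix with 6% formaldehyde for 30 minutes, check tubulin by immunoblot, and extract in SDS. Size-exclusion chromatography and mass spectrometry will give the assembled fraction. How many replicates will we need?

Notice that we too are following aldehyde with detergent. The leaf loses unanchored protein from the cell, and we lose unlinked subunits from the complex. Our assembled fraction will read low, and a real recovery could look almost flat, however many replicates we buy.

Complex I projects into the mitochondrial matrix, and under these conditions most of its proteins elute as monomers, probably because crosslinking falls short. Tubulin speaks only for the cytosol, and each compartment needs its own evidence. Nor can we assume that a second crosslinker will help as it does in leaves. So first split untreated cells between fixed and native preparations. If Complex I gives an assembled peak clear of the void only in the native one, which needs a mild detergent to release it from the membrane, run the time course natively, and choose the replicate number from that method's variation.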